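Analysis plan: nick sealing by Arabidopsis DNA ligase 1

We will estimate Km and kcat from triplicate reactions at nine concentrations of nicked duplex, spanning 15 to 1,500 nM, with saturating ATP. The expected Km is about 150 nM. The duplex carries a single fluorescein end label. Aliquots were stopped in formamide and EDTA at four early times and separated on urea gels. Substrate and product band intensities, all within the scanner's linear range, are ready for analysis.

All nine concentrations will enter the fit. A restricted range is warranted when ligation is followed through the brightening of a quenched molecular beacon, whose response can lag at a few hundred nanomolar and mimic inhibition. Here, product is measured as a separate band from stopped reactions, so that reporting delay cannot arise. The usual design extending to ten times Km applies, and its upper points will help define Vmax.

For each lane, we will divide product intensity by the sum of the product and substrate intensities, then multiply by the starting substrate concentration. The initial rate will be the slope of product concentration against time over the early, linear interval.

We will fit v = Vmax[S]/(Km + [S]) by nonlinear regression, calculate kcat = Vmax/[E], and report both constants with confidence intervals. Residuals will be inspected in the ordinary way. Should rates decline reproducibly at high substrate, we will evaluate a substrate-inhibition model, since these rates already come from direct measurement of ligated DNA.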